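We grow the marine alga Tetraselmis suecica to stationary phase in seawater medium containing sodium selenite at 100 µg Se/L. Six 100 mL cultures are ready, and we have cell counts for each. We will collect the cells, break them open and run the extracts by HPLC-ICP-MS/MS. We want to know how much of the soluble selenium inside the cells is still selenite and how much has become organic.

Harvest by centrifugation and wash three times in saline containing 25 mM phosphate. The reason follows from what enters the extract:

Measured selenite = I + M + S.

Here I comes from inside the cells, M from trapped medium and S from cell surfaces. If O is organic selenium, the apparent organic share is O/(O + I + M + S), so both external terms depress it.

Every 10 µL of this medium carries about 1 ng of selenium, while a pellet may hold only tens to hundreds of nanograms. Each resuspension dilutes M, which makes repetition essential. Plain saline can leave S behind, however. Phosphate removes more, probably by competing for surface sites. Glass-fiber filtration can leave several times more selenite even with phosphate, so avoid filters.

These considerations give the procedure:

1. Make 0.6 M NaCl with 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, and chill it on ice. Omit calcium and magnesium, which can precipitate phosphate.
2. Spin the culture at 5,700 × g for 20 minutes at 4 °C.
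3. Resuspend in cold wash in a 5 mL tube, spin at 3,800 × g for 10 minutes at 4 °C, and discard the liquid.
4. Complete three washes, then freeze immediately in liquid nitrogen.

Because S may never enter a saline rinse, success must be judged from extracts. Split a pooled culture among one, two and three washes, with and without phosphate. Quantify peaks per cell, checking selenite by standard addition. As M and S shrink, selenite should level off while O holds steady. A continuing decline calls for testing another wash. Falling O suggests leakage or cell loss, so adjust salinity or spin force.

This check matters because the settings are unoptimized and supported in few species. A plateau does not prove that S is zero, so report the remainder as putative, wash-resistant selenite.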